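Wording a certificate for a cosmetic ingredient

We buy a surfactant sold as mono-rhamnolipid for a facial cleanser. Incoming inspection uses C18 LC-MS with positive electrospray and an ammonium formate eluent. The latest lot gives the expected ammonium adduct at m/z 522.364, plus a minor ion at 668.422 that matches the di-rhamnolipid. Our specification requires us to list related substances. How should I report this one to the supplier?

Plot 668.422 and 522.364 on the same time axis, scaled to equal height, and see whether the minor ion has a peak of its own. Genuine di-rhamnolipid normally leaves a C18 column ahead of the mono form with the same chains. A separate peak there supports an impurity finding.

If the curves lie on top of each other, suspect your instrument. Rhamnose released during electrospray can apparently attach to intact mono-rhamnolipid, so even a clean lot could show the exact di-rhamnolipid mass. Sugar losses in MS/MS would not settle it, and there is no reason to presume that your main ion is a fragment of the heavier one.

How often instruments do this is unknown, and no percentage cutoff identifies it. Inject an independently verified mono-rhamnolipid reference at your sample's concentration and watch for 668.422. Also inject a di-rhamnolipid reference, since coelution means nothing if your gradient cannot separate them.

If those controls support source formation, write "di-rhamnolipid not detected as a separate peak; coeluting ion is a probable source artifact."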